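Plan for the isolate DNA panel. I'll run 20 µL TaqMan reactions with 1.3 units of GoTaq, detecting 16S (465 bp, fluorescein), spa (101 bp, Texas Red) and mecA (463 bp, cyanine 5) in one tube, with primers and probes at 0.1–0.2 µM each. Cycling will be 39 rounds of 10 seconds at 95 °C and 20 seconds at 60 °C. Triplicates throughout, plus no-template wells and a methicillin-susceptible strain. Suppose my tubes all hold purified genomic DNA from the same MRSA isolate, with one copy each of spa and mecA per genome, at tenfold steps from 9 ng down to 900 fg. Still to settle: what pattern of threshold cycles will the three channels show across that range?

I'll convert mass to copies first. A 2.8 Mb genome weighs about 3 fg, so the series runs from roughly three million genomes to 300. Even the lowest level is well clear of sampling dropout.

Could the three reactions compete enough to bend the curves? One would have to consume shared reagents or tie up the polymerase well before another crossed threshold. Here spa and mecA start equal, and 16S has only five or six copies per genome, a lead of about two and a half cycles that stays fixed on dilution. Each has its own modest primer supply, and thresholds are crossed before much reagent is spent. Competition may lower the plateaus, but I expect little effect on spacing.

The 20-second extension is short for the two long products, although Taq can generally cover about 465 bases in that time, helped by the ramp. Slightly lower efficiency would delay them and steepen their slopes, but it would take a large loss to push 300 copies beyond cycle 39.

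Bacterial DNA in the polymerase may also give late 16S signals in the blanks. To flatten the curve it would have to approach the roughly 1,500 copies in the lowest standard, which is more than I would normally expect.

I therefore predict three nearly parallel lines against log input, with threshold cycles rising about 3.3–3.6 per tenfold dilution, or 13–14 overall. Roughly, spa and mecA should run from the high teens to the low thirties, with mecA perhaps a little later. The 16S channel will probably lead by a cycle or two, although dyes, thresholds and amplicon length can shift those offsets. The susceptible strain should give 16S and spa without mecA.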